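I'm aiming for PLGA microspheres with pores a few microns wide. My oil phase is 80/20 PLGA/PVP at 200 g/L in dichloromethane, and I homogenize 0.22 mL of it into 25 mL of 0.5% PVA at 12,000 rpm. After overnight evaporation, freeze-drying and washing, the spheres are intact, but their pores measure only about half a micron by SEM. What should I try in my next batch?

Increase the oil to 0.5 mL, which is 2% of your bath, and leave everything else alone. You are now near 0.9%, under dichloromethane's water solubility of roughly 1–1.5%. That sounds ideal for trapping PVP, but it leaves pores submicron. Your blend needs about 2–2.5% for micron-scale pores. Measure carefully, because by 3% they shrink or vanish. Since this range is not widely tested, also prepare batches with 0.375, 0.625 and 0.75 mL, and choose by imaging several spheres from each.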